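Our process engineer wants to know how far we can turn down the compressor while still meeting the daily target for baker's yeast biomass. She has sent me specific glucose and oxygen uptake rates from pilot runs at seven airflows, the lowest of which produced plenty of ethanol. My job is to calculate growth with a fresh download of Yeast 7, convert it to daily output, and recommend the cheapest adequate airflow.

A quick calculation could have me recommending too little air. Even with both uptakes imposed, Yeast 7 promises excess biomass at high glucose-to-oxygen ratios because of a loop through an unsupported mitochondrial aspartate transporter.

Before costing anything, I will close that reaction, r_1117, with bounds of (0, 0) and recompute growth at every airflow. I will also request measured growth for comparison. Any remaining low-air excess means tracing loops in a flux-minimized solution at optimal growth before touching ATP maintenance. Only the corrected rates will go into my compressor recommendation.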